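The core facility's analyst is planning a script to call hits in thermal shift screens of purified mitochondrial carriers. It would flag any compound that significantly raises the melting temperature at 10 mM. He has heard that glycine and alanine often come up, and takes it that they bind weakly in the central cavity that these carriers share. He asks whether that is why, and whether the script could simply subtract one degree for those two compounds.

Carriers of the SLC25 family are stabilized by 10 to 50 mM glycine or alanine even when their substrates are unrelated. That much is established for several members, whereas the cavity explanation is speculation. A small shared shift more plausibly reflects general stabilization, with weak binding a possibility on any given carrier, and this description does not tell us the physical mechanism.

The one-degree deduction should go. The effect may be larger or smaller on a client's protein, and a real substrate can give under two degrees. Significance alone also fails, since it shows only that the rise is real.

The script should treat initial hits as requests for a second plate. That plate tests the hits and glycine at 10 and 50 mM, in triplicate, on the target and several relatives with known, unrelated substrates, all in matching buffer, detergent and lipid. The script should subtract each protein's own no-compound mean and display the shifts together by concentration.

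We will approve a version that recommends transport assays only for target-specific or clearly larger shifts, and otherwise reports no convincing candidate and advises a broader library.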